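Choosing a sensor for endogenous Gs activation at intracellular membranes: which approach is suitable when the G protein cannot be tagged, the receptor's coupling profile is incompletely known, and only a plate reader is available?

I would use nanobody 37 (Nb37) in a bystander split-luciferase assay such as NanoBiT. Nb37 recognizes the open, nucleotide-free state of Gαs during activation, so it reports on untagged, endogenous Gs. Fuse one luciferase fragment to Nb37 and the other to a compartment marker, facing the cytosol. Good markers are the endofin FYVE domain or Rab5 for early endosomes, a giantin targeting segment for the Golgi, and the KRas CAAX motif as a plasma membrane reference.

Start with SmBiT on Nb37 and LgBiT on the marker, and test both orientations. Keep Nb37 expression low, since excess raises background and can interfere with signaling. A tenfold DNA titration should reveal the best fold response. Read in white 96-well plates at 37°C, 24 to 48 hours after transfection. Let the substrate settle for about 10 minutes, record a five-minute baseline, then add agonist and read every 30 to 60 seconds for at least 30 minutes, normalizing to baseline and vehicle.

Nb37 recruitment can also reflect Gq/11 activation, which matters when coupling is uncertain. For each compartment, compare cells pretreated for 30 minutes with the Gq/11 inhibitor YM-254890 (1 µM, kept present throughout) against matched DMSO, each with its own vehicle wells. Take the response that remains as the Gs component, and drop the inhibitor wherever the traces match.

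Signals from endogenous Gs can be small, so establish the assay with a strong Gs-coupled receptor, such as the β2 adrenergic or V2 vasopressin receptor. Include cells lacking your receptor and, ideally, Gαs knockout cells. Dominant-negative dynamin tests whether an endosomal signal requires internalization. If you can borrow a microscope once, check marker localization, because the plate reader cannot reveal mistargeting.

Bystander BRET with Nb37 is a good alternative if your reader has suitable filters. Its ratiometric readout is steadier, although the window is often smaller, and I would keep the inhibitor control. Mini-Gs usually gives larger signals and is useful for locating active receptor, but it reports the receptor's ability to bind an engineered surrogate and can disturb trafficking, so it cannot establish endogenous Gs activation. If Nb37 proves too weak, fall back on a cAMP sensor with and without endocytic blockade, bearing in mind that cAMP diffuses and is also influenced by Gi and calcium.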